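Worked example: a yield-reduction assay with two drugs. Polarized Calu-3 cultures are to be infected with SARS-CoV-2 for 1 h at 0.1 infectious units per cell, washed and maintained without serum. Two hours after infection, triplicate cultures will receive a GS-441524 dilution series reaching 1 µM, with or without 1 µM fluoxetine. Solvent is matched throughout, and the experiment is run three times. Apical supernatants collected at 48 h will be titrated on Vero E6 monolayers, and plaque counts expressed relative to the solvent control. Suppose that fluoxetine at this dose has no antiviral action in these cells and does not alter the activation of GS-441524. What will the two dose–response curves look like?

Yield-reduction assays were established on unpolarized, highly permissive monolayers. They rely on the sampled fluid representing virus production, on the cells staying healthy under treatment, and on the drugs no longer acting during titration. Each condition can be checked for this system.

Polarized Calu-3 cells have separate apical and basolateral surfaces, so sampling one side could mislead if a drug redirected release. However, SARS-CoV-2 leaves these cells mainly apically, and there is no good reason to expect 1 µM fluoxetine to reroute a substantial share. Any constant fraction retained in mucus or cells cancels on normalization to the solvent control.

The absence of serum raises the free concentration of fluoxetine, which is normally heavily protein-bound and accumulates in lysosomes. Cell damage could then lower the yield and resemble synergy. Toxicity generally requires concentrations roughly ten times higher or more, though, and the stipulated lack of antiviral action already implies that fluoxetine alone leaves the yield intact. GS-441524 at 1 µM is also far below its toxic range.

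Both drugs travel with the supernatant onto the Vero E6 cells, whose drug sensitivity differs from that of Calu-3. Countable plaques will typically require dilutions of a hundredfold or much more, leaving at most about 10 nM of either drug before the overlay is added. That is too little to suppress plaques.

The two curves should therefore overlap within experimental error. Both will start near 100% of the solvent control and fall as GS-441524 increases, with the same slope and half-maximal concentration. Because its potency in these cells is roughly in the high nanomolar to low micromolar range, the series may end before reaching a lower plateau, but it will do so equally with and without fluoxetine.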